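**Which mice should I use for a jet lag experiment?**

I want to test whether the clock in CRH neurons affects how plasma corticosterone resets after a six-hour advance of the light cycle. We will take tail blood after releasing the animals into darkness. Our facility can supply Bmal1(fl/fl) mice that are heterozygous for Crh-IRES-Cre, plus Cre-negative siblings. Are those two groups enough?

**Best answer:** Use those Cre carriers as parents. A lone Crh-IRES-Cre allele may fail to clear BMAL1 from paraventricular CRH neurons, leaving hormone rhythms normal, so ordinary resetting would tell you little. Cross carriers together and select Crh(Cre/Cre); Bmal1(fl/fl) offspring, which show the knock-in band without the wild-type Crh band. Put Crh(Cre/Cre); Bmal1(+/+) mice through the same shift, and continue only if they respond normally. This may not hold in every colony, as labs disagree, so double-label CRH and BMAL1 in one-copy and two-copy brains first.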